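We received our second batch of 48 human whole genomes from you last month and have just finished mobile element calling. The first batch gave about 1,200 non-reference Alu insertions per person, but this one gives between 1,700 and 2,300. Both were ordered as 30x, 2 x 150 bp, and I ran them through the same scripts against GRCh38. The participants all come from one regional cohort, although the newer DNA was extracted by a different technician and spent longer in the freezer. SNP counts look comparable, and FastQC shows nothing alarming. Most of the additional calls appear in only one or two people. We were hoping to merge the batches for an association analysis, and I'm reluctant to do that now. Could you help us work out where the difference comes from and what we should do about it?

The extra calls are most likely library artefacts, and you're right to hold off merging. About 1,200 per person is typical, and hundreds of additional rare insertions aren't plausible within one cohort.

My first suspect is chimeric fragments formed during library preparation, which can mimic insertions while leaving SNP counts and FastQC normal. Poorer DNA could contribute, although freezer time alone rarely matters. The second is a shifted insert size distribution, which changes what the caller treats as discordant. Higher delivered coverage could also push weak calls over your threshold.

Run Picard CollectAlignmentSummaryMetrics, CollectInsertSizeMetrics and CollectWgsMetrics on both batches, and plot Alu counts against chimera rate, insert size and depth. Then view 30 new singletons in IGV. Artefacts usually have few supporting reads and no consistent target-site duplication.

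For chimeras, require split reads at both junctions and at least five independent supporting fragments. For insert size, trim adapters and set thresholds per library, and for depth, downsample. If the new fragments are longer, also drop read-pair-only calls within one fragment length of a reference Alu in both batches, since ordinary pairs reaching into those copies can mimic insertions. Then genotype both batches jointly at the retained sites. Merge once counts agree and PCA shows no batch separation, keeping batch as a covariate.

Please send us both order numbers and those metrics so we can compare preparation methods and incoming DNA quality. If filtering fails, remaking libraries together from three DNAs per batch would show whether the extraction or our preparation is responsible.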